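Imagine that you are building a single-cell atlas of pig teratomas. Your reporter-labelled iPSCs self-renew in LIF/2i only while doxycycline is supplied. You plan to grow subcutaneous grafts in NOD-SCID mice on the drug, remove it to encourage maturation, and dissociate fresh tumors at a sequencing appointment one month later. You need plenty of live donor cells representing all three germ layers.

**1. What is the main risk in booking that appointment?**

There may be little tissue left to dissociate. The booking assumes continued growth, but tumors from pig iPSCs that depend on doxycycline can recede without it, even after seven weeks of treatment. Roughly speaking, the decline starts in three days, and a 10 mm mass can be 5 mm within a week. If every dimension halves, only an eighth of the volume remains. Ongoing reliance on the transgenes is one possible explanation, still unconfirmed. Support for the behavior itself goes no further than anecdotal observations of a single line, so test yours before paying for libraries.

**2. How should you run that test?**

Inject 1.5 million cells per mouse, allowing about twice as many mice as the tumors you need. Put doxycycline in the drinking water at 2 mg/mL for about seven weeks. Then switch some tumor-bearing mice to plain water while the others continue, and measure all of them daily. Collect within about a week if tumors shrink. This timetable is serviceable, although others might do as well.

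Stain both groups for βIII-tubulin, smooth muscle actin and SOX17 within reporter-expressing tissue. Check the histology as well, because βIII-tubulin by itself makes a poor case for ectoderm.

**3. How does the outcome set the sequencing date?**

If tumors on doxycycline already contain all three donor lineages, collect without withdrawing. If they keep their size or enlarge on plain water, the later appointment can stand.

If they shrink only after the switch, move the appointment forward and keep it flexible. Scheduling by tumor size is the first thing to try, although its value remains to be shown. Withdraw as each tumor nears 10 mm, measure every day, and dissociate on day seven, or earlier if it halves or falls to 5 mm.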